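A cellulose-based drug film can linger for hours as a swollen gel. Pack it with more nanoparticles of a barely soluble drug, and the total released may actually drop, probably because dissolved drug comes out of solution before it can leave.

Flavonols, a family of plant compounds, show a comparable reversal against Staphylococcus aureus. Growth stops within a narrow concentration band and resumes above it, perhaps because the compounds aggregate. Both examples warn that heavy loading of poorly soluble material can conceal what lighter loading does.

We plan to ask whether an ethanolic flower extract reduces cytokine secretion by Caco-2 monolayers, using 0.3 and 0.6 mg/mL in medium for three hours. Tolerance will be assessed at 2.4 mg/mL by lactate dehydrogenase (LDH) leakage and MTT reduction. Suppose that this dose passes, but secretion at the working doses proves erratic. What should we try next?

The plan relies on a concentrated mixture of hydrophobic substances to vouch for dilute ones, although concentrating such substances can make them less available.

| Part | Film | Flavonols | Extract |
|---|---|---|---|
| High input | Heavy loading | Strong solution | 2.4 mg/mL |
| Weak response | Little release | Bacteria grow | Little leakage |
| Possibly missed | Better release | Inhibition | Membrane injury |

The erratic secretion might therefore come from injured cells, and extra replicates would merely average the artefact. A film can be given a new matrix, but here it is the dose that needs examining.

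Ethanolic extracts can damage membranes four to eight times below a dose that looks harmless, possibly because the higher dose precipitates. Short-term MTT can miss this injury. Measure three-hour LDH in twofold steps from 2.4 down to about 0.04 mg/mL, including both working doses, with constant ethanol and vehicle and full-lysis controls. Spin cell-free mixtures briefly, and look for a percentage loss of absorbance that rises with dose. Repeat the cytokine work only at tested doses below the first that gives over 10% release.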